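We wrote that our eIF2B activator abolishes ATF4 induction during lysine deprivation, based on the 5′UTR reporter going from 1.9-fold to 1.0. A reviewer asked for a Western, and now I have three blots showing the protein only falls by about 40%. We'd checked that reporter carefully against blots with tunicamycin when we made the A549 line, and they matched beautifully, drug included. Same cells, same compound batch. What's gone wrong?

Most likely nothing failed technically: your compound partly inhibits ATF4 induction, and the reporter overstated the effect. Validation with tunicamycin doesn't necessarily carry over to starvation, and a 1.9-fold induction leaves little range to detect a residual response. The exact cause is uncertain, but three other things could contribute:

1. Lysine shortage may restrict synthesis of the reporter itself, so full inhibition might read well below 1.0. Run a matched reporter without the uORFs, and inspect the raw counts of any normaliser.
2. Starvation may raise endogenous ATF4 mRNA, which a 5′UTR reporter cannot see. Test this by qPCR.
3. ATF4 may be stabilised during starvation. If the first two checks are negative, compare decay over a one-hour cycloheximide chase.

Partial inhibition is reasonable, because eIF2B activators lose effect at high eIF2α phosphorylation and cannot replace missing lysine.

I'd do the qPCR first, including ASNS and CHAC1 to show whether downstream output falls. Then run a compound titration with both blot and reporter at your original time point, with tunicamycin alongside and GCN2 inhibition or knockout to define full suppression. Include a lysate dilution series to confirm that the 40% is within the linear range. Calculate inhibition separately for each readout as (S − I)/(S − U), where S is starved, I is starved plus compound and U is unstarved.

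For your manuscript, trust the blots and show both results. You could write, "The compound reduced ATF4 protein by approximately 40% during lysine deprivation and returned 5′UTR reporter activity to the unstarved level." Tell the reviewer the Western prompted the correction, which stands even if the mechanism remains unresolved.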